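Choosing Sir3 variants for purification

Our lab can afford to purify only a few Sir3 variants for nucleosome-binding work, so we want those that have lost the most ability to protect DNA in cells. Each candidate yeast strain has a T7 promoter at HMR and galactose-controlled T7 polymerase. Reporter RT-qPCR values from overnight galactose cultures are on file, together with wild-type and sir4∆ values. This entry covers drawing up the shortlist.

1. Do not rank from the overnight values. Prolonged polymerase exposure lets even wild-type chromatin leak, compressing a range of roughly two orders of magnitude to a few fold. Sound and defective variants can then look alike.
2. Revive the strains without galactose and grow three cultures each in selective 2% raffinose. This keeps the polymerase uninduced and avoids the lag caused by glucose.
3. At OD600 0.7, save a baseline sample and add galactose to 2%, so that exposure has a known start.
4. Freeze RNA and protein pellets after 0.5, 1, 2, 4 and 8 hours, holding density steady with warm galactose medium. Variants may leak at different rates, which the series will reveal.
5. Use random primers for RT-qPCR, since T7 transcripts seem only partly polyadenylated. Check background in polymerase-free cells and equal induction by immunoblot.
6. Choose one early time, normally two hours, when sir4∆ is strong and wild type remains near baseline. Divide reporter/control in sir4∆ by reporter/control in each variant.
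7. Shortlist variants whose ratios fall reproducibly closest to one, because they protect least. Record the induction time beside the ranking.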